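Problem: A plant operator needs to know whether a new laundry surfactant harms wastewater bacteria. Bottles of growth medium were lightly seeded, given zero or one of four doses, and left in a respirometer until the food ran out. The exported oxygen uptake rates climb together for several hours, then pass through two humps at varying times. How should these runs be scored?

Matching climbs cannot clear the surfactant: later metabolism may suffer, or changes in maximal rate and nutrient affinity may cancel. Plot uptake rate R against cumulative oxygen Q. Fit each hump separately, without resetting Q, to R = r·Q·(Q0 − Q)/(Q0 − Q + K). Here r is maximal rate, Q0 marks exhaustion, and larger K means weaker apparent affinity. For every hump, report x = Kcontrol/(Kcontrol + Kdose) and y = x·rdose/rcontrol. Departure from (0.5, 0.5) measures the effect. This borrows from calorimetry, so confirm that oxygen consumed tracks biomass.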